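Two bases at the start of an intron are supposedly indispensable for splicing. Yet when either is changed in a fluorescent reporter with ideal flanking sequence, many cells still glow. Probably the flanks rescue some splicing, and plentiful plasmid makes that enough to detect. What I take from this reading is that a crippled part, supplied in bulk, can still register as working.

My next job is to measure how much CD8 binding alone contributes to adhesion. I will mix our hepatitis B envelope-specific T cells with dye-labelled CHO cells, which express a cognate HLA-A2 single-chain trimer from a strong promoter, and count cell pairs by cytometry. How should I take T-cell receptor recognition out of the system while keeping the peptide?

Any small edit will leave me relying on a damaged, overexpressed component to do nothing. Damage often only lowers efficiency, and numbers can make up the difference. The trimer corresponds to the reporter, its remaining receptor contacts to the flanks, and T-cell triggering to the detection threshold. Since triggering strengthens adhesion, I could credit CD8 alone with pairs that depend on recognition.

The reporter is fixed by adding a second mutation, but I must preserve folding and CD8 binding, so choosing the right single change seems wiser. The published hotspot K66A won't do. Like several other helix substitutions, it still activates this line, and it can reduce surface expression even with a tethered peptide. V152E abolishes the response, and that of an unrelated Gag-specific receptor too.

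I'll build V152E and sort high-expressing clones matched to wild type. Before counting pairs, I'll require untransfected-level CD107a, IFN-γ and TNF after three hours of coculture.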